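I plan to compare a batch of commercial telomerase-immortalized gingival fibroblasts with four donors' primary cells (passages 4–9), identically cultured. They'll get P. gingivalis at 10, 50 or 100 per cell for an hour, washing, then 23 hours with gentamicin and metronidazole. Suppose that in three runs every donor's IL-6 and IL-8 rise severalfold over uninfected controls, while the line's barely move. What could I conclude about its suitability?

Faster growth could leave the line with fewer bacteria per cell, but an extra doubling gives only about a twofold error against your tenfold dose range. Gingipains can degrade both cytokines, but exposure lasts one hour against 23 hours of secretion after washing, and the primary cells respond under the same conditions. Neither is a likely explanation, although you should check that the line's flat readings aren't at the assay ceiling.

The batch matters more, because three runs from one stock share its history. For drift to erase a severalfold response, roughly 80 to 90% of the cells would have to become unresponsive. That is unlikely within a few passages of receipt, though prolonged culture or mycoplasma could alter a whole stock. With a clean, early-passage culture, an inherited property of the line is more likely.

You could conclude that these cells are an unsuitable substitute for primary fibroblasts when studying IL-6 and IL-8 responses to P. gingivalis under these conditions. Report that for the batch tested, and confirm it with an independently obtained vial before generalising to the line. The result would not implicate telomerase itself or rule out other uses.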